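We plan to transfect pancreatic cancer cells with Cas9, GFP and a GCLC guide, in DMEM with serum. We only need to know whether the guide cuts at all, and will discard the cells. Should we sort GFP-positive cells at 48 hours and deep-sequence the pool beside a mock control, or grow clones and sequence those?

Reply: Untransfected cells won't swamp the signal, since you are sorting on GFP.

Removing a metabolite with many jobs can kill the very cells you want, and the obvious protection may miss the cause. GCLC-null cells can die largely by apoptosis, despite vitamin E, and glutathione ethyl ester may not refill their glutathione pool. Labs differ on this, so anyone keeping clones should check their line, starting from fresh 3 mM reduced glutathione plus 100 µM β-mercaptoethanol.

For that loss to mislead you, however, your answer would have to depend on null cells lasting. Some may be ailing by 48 hours, but their DNA still carries the edit, as does that of cells with one working allele. The percentage might shift, but a yes won't become a no.

Take the pool, in your ordinary medium. Extract DNA straight after sorting, amplify across the target, and look for indels above the mock background.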